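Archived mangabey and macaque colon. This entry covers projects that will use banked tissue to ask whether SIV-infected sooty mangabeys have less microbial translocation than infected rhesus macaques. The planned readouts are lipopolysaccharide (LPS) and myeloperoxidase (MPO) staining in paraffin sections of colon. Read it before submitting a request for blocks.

1. Request uninfected colon from both species. In another natural SIV host, the African green monkey, uninfected males of one captive population stain as heavily as some chronically infected rhesus, despite largely continuous epithelium and nearly clean nodes. Whether mangabeys do so needs checking.
2. Run these blocks with the infected tissue, known damaged colon and negative controls. Use one batch, fixed imaging and blinded readers to limit technical differences.
3. Average percent positive lamina propria area over 9–12 random 200× fields per animal, and compare infected with uninfected within species. Raw levels mix infection effects with starting differences.
4. Trace the percentage of epithelial length missing claudin-3 in 3–4 stitched 100× composites, because LPS and MPO do not show breaks.
5. Stain colon and axillary node for LPS-core and E. coli to assess spread. A clean node cannot clear an animal, since some infected rhesus have little node LPS.
6. Weigh change, breaks and spread together, because damage may not appear in each. Base the species comparison on that combined assessment.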